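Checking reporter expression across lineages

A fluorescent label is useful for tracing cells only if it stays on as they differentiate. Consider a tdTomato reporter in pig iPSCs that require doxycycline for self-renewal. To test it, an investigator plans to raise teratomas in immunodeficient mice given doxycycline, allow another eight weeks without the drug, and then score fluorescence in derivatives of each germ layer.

The long wait risks losing the tissue to be scored. Tumors from doxycycline-dependent pig iPSCs can shrink within days of withdrawal, even after seven weeks of induction, sometimes halving in diameter in a week. Support for this is anecdotal and goes no further than one line, so follow the grafts directly. Establish them for about seven weeks with 2 mg/mL doxycycline in the drinking water, then measure daily once it stops. Leave stable or growing tumors to mature, but collect shrinking ones within a week and score the reporter in those sections.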